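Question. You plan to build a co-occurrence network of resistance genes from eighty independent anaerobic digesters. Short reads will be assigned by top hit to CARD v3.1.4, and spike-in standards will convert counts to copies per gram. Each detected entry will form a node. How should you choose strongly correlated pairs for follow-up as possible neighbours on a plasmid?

Model answer. Proportional data can create spurious correlations, but the spike-ins address this by providing absolute abundances.

What remains unestablished is that different nodes represent different things. If a reference list repeats part of a sequence under another name, short reads from one source may feed both records. Their counts then rise and fall together because they measure the same molecule.

OXA-33 and OXA-140 in this release are both shortened copies of OXA-4. Should the digesters contain that gene, the two could form a convincing edge, and follow-up would seek a pair of neighbours that does not exist. Edges within other families warrant suspicion, though duplication there needs checking.

Pairs should therefore be chosen only after the nodes are rebuilt. Align each detected reference against its family and merge wholly contained entries with their full-length allele, retaining every candidate when several contain them. Let this alignment, and not the family's commonest member, suggest the name. Confirm it from each digester's assembly, count reads once against the complete genes, and recalculate the correlations. Follow up surviving pairs, starting with those found at separate positions on one contig.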